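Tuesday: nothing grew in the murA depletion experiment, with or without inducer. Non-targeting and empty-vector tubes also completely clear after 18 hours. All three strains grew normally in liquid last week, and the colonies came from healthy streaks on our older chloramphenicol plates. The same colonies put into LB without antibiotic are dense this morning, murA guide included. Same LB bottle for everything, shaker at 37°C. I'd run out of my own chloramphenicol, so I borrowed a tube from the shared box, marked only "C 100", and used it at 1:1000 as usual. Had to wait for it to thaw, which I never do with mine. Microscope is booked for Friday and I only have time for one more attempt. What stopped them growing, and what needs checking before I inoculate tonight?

"C 100" was probably carbenicillin at 100 mg/mL, which would kill all three strains. Aqueous carbenicillin freezes at −20°C, whereas chloramphenicol in ethanol stays liquid. The dead controls mean murA depletion isn't the explanation.

Before inoculating tonight:

1. Make fresh chloramphenicol from labelled powder, typically 25 to 34 mg/mL in ethanol for 1:1000 use, or borrow a verified stock.
2. Ask the tube's owner, but don't reuse it. Even chloramphenicol at 100 mg/mL would give three to four times the usual dose.
3. Start each strain without inducer from both colonies and freezer stocks, in case the older plates allowed plasmid loss.
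4. Include the plasmid-free parent, which should stay clear.

Streak fresh selective plates as a backup, and induce only after diluting the healthy overnights for Friday's imaging.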